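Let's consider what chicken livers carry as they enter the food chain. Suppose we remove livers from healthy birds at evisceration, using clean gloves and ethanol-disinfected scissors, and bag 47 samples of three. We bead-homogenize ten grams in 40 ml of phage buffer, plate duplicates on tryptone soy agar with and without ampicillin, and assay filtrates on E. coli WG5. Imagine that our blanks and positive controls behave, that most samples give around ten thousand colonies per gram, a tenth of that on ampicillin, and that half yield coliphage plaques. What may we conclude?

We can start by checking that the numbers are comfortably measurable. Ten grams in 40 ml is about a fivefold dilution, so ten thousand colonies per gram gives roughly 200 colonies from a 0.1 ml spread, and about 20 on ampicillin. Both are countable, and clean blanks argue against our reagents as the source.

Now let's draw the liver inside the body cavity. Evisceration can put gut material on its surface, however clean our gloves and scissors are, and homogenising mixes surface with interior. Gut contents are so rich in bacteria that a trace could supply much or all of our count. That would matter greatly if we were claiming that living birds harbour these organisms within liver tissue. But our question is what livers carry into the food chain, and commercial livers go through evisceration too. Whatever they pick up there is part of what we want to measure, so this possibility leaves the answer intact.

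We should also ask what growth on ampicillin means. Tryptone soy agar supports many species, some intrinsically resistant, and these could make up much of that tenth. This does not undermine the count, though it means we cannot equate it with acquired or transferable resistance.

We may conclude that these livers, as collected at evisceration, commonly carry about ten thousand culturable aerobic bacteria per gram, of which about a thousand per gram grow on ampicillin at the concentration used. About half of the 47 pooled samples also contain detectable infectious somatic coliphages, the group that WG5 detects. That proportion applies to bags of three, so it is not a prevalence for individual birds. Livers from healthy chickens are thus a route by which viable bacteria, including ampicillin-resistant ones, and phages enter the food chain, whether they sit on the surface or inside.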